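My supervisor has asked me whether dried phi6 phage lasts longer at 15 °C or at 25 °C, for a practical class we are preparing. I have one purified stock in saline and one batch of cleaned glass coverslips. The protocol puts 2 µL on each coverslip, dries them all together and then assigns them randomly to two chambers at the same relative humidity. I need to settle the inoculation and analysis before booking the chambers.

I should keep the identical drops and compare the two decay curves directly. Equal drops become misleading when surfaces differ in wettability. A bead then packs its virus into less area than a spreading drop does, and the denser deposit stays detectable longer. If I were comparing glass with a water-repellent coating, I would need to consider matching infectious units per wetted area.

My coverslips, however, are all the same glass, and the deposits dry before they are assigned a temperature. The chambers cannot influence how the drops spread, and randomization distributes any small footprint differences between the groups. There is no density imbalance to correct.

I'll start several logs above detection, titrate some coverslips at transfer and pull replicates from each chamber until plaques disappear. Then I'll fit log titer against log time, leaving out time zero and letting the curves bend. I'll report when each reaches the same detection limit, with confidence intervals. A difference that holds across repeat runs can be read as an effect of storage temperature at this loading and humidity.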